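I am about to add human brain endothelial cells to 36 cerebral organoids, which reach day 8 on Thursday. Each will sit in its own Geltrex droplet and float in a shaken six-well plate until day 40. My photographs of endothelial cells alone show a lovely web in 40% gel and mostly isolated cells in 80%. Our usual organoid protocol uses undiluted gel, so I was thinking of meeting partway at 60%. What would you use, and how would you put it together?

I would use 80%. The isolated cells in your photographs do not rule it out, because those wells contain no organoid. In your real cultures, the gel holds the cells nearby while it breaks down and the tissue grows outward. The cells then land on the organoid and build their network there.

Your photographs also say nothing about handling. Although 60% gives more branching, it is borderline for stability, and such droplets tear easily during collection and shaking. Going up to 95% tends to give wide, sparse, disconnected vessels.

On Thursday, prepare a cold suspension of 10 million cells per mL in endothelial medium. For 40 droplets, which leaves four spare, combine 200 µL with 800 µL of Geltrex on ice. Put each organoid in a Parafilm dimple with 25 µL of the mixture, which contains 50,000 cells. Keep to that dose, since 500,000 or more pile up in layers. Mix the cells in before gelling, because seeding onto set gel gives less stable networks.

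After 30 minutes at 37°C, gently wash the droplets into anti-adherence-treated six-well plates. Leave them still for three days in seven parts expansion medium to one part endothelial medium, plus 50 ng/mL VEGF. Then substitute maturation medium for expansion medium and begin shaking near 85 rpm, as suits your shaker. Renew the mixture every three to four days through day 40.

The concentration advice rests on one laboratory's experience, so check your lot by embedding some organoids at 70% and 90%, still with 50,000 cells in 25 µL. Handle them identically, recording breakage and droplet area. Score CD31-positive coverage, junction density and free ends, and cut sections to confirm inward growth. Drop below 80% only if its networks on the organoids fall short and the weaker droplets hold together.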